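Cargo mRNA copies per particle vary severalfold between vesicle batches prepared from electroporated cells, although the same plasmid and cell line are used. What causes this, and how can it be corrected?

The likeliest cause is variable plasmid delivery, because it sets how much mRNA the producer cells have available to load. Use one low-endotoxin plasmid lot, a narrow passage range and cells at 70 to 80% confluence. Fix the cell number, DNA dose, buffer, volume and temperature, and record the pulse actually delivered.

Next come cell injury and harvest timing. Dying cells shed debris that distorts particle counts, while loading changes over the hours after pulsing. After nanoelectroporation, EV mRNA can peak around 8 hours, then fall while expression and secretion stay high, so a late wash or longer collection lowers copies per particle. Cuvette electroporation may differ, so choose your window by measuring copies and particles in successive 4-hour collections from the pulse onward. Set a viability threshold, such as 85%, and keep the wash and collection times identical in a defined medium.

Purification and measurement can also contribute severalfold. Standardize the fractions collected, freeze single-use aliquots and lock the particle counter settings. Use DNase, no-RT controls and an RNA spike, since residual plasmid inflates copy numbers and extraction losses reduce them.

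To locate the problem quickly, re-extract and recount your best and worst batches together in triplicate. If they converge, the assay is responsible. Otherwise, track cellular transcript, total EV copies and particles per cell across three new batches. EV copies that follow cellular transcript implicate delivery, whereas steady copies with changing particle counts implicate debris or unloaded vesicles.

Agreement within about twofold is a reasonable initial goal. If you can't reach it, pool several electroporations and dose by RNase-protected copies, or move to a stable producer line.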